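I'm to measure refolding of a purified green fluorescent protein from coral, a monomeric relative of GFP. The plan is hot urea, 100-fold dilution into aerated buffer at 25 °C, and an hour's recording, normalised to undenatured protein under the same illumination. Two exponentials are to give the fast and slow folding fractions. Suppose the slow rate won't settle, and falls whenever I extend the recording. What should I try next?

Most people would blame bleaching, but the undenatured reference already corrects for that.

I'm more bothered that we have decided how many processes there are before looking. When part of a model is wrongly held fixed, the adjustable parts bend to cover for it. Models of arm reaching do this when they hold noise constant: planning noise probably grows during learning, and the fit charges the excess to movement execution while still matching the average learning curve.

My fixed assumption is that two folding steps make all the light. Any later rise would have to go into the slower one, dragging its rate down and exaggerating the slow-folding population. GFP itself can show such a rise without deliberate chromophore reduction, typically 10–20% of recovery at about 0.02 min⁻¹, probably from immature protein that refolds and then matures. For the coral protein, that's only a suspicion.

To test it, I'll denature a second aliquot with 5 mM dithionite to reduce the chromophore, dilute into aerated buffer without dithionite, and see whether fluorescence returns at a measurable rate. I'll follow both aliquots for about five of those half-times, and give the ordinary recovery a third exponential with its rate free. If that term is supported and matches reoxidation, I'll report it as maturation and calculate folding fractions from the first two amplitudes only.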